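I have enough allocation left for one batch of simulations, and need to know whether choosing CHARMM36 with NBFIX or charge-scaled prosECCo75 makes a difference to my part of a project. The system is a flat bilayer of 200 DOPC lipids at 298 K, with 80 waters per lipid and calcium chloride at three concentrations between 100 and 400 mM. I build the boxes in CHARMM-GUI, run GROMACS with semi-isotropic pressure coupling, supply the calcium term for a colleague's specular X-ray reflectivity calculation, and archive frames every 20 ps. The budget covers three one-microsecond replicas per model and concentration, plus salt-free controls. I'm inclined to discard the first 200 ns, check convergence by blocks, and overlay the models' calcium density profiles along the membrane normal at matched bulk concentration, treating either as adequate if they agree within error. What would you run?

Two force fields can give the same calcium profile while disagreeing about coordination, lipid bridging and residence times, because the profile averages over the membrane plane and over time. That would undermine your test if you were supplying kinetics or lateral structure. Specular reflectivity, however, depends on electron density averaged in just that way, so what the overlay discards is also absent from your colleague's calculation. The models might differ in bilayer thickness too, but any effect on your term will appear as displaced calcium peaks.

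Slow binding is the likeliest source of misleading agreement, since poor sampling widens the errors. Both NBFIX and charge scaling weaken the excessive calcium binding that makes equilibration so slow, so I would expect 200 ns to suffice, though I am less sure at 100 mM. Your blocks and independent replicas should expose any remaining drift, and frames every 20 ps are ample for a density.

Depletion is real in a box this size. With 16,000 waters, 100 mM means only about 29 calcium ions, so binding can noticeably lower the free concentration. You are already comparing at matched bulk concentration, though, and roughly 7 nm of water should leave a usable plateau when the screening length is under a nanometre. Charge scaling does not alter the scattering either, since the physical ion has 18 electrons whichever model positioned it. Undulations in a patch of 100 lipids per leaflet should be small and similar in both models.

I would run the batch as you have designed it. If the profiles agree within the replica errors, either model is adequate for your calcium term over this range, at that precision. If they differ, the choice matters, and your colleague should receive both.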